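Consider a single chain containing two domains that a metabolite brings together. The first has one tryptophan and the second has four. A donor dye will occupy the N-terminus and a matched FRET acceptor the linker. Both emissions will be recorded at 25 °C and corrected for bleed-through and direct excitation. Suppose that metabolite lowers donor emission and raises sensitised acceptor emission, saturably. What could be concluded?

Two dyes and a tryptophan-poor leading domain recall a weak design for a quench-release sensor. That kind of sensor needs binding to free a dye from contact quenching. It benefits from nearby tryptophans, and a second dye can diminish its response, possibly by adding quenching that binding leaves intact.

Here, however, the labels are a donor and an acceptor. Transfer between them is the quantity being measured, so both are required, and tryptophans are not needed to generate the signal. Opposing changes in the two corrected channels are the standard signature of altered transfer.

The result would indicate that binding increases FRET, through a change in the dyes' separation or orientation. Keep both labels and the chosen domain order, and fit the acceptor-to-donor ratio against metabolite concentration as usual.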